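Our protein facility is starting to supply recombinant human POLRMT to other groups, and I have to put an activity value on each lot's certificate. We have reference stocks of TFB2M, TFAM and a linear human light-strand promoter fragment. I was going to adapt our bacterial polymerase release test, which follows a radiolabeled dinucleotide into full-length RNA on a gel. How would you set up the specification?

Build the release test around the 5′-labeled, phosphorylated RNA trimer for positions +1 to +3. All three bases are the same, but it is used accurately and efficiently at this promoter. A dinucleotide stutters on that repeat, or picks up the +4 base early and goes no further, so a sound lot could look weak. Resist buying the +2 to +4 trimer for its distinctive last base, since it is a poor starter too.

I would qualify the assay in this order:

1. Offer only the repeated nucleotide and check that no ladder forms.
2. In another tube, offer only the +4 nucleotide and look for strong single-base addition.
3. Provide all four NTPs and require RNA of the correct length.
4. With 100 nM DNA and 1 µM each of POLRMT and TFB2M, find a saturating primer level. Optimize TFAM around 300 nM, as too much inhibits.
5. Fix a time within the linear range. Certify primed transcripts per template, calculated as the full-length fraction of the whole lane's signal times the primer-to-template ratio.

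Name the primer on the certificate so that customers can reproduce your value.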